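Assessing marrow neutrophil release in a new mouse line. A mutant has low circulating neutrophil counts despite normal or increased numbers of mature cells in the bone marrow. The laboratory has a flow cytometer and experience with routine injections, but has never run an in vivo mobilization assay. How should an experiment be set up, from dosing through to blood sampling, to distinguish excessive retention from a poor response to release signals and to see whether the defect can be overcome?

I'd compare AMD3100, which removes CXCR4 retention, with CXCL1, which triggers release through CXCR2, then give them in sequence to test rescue.

1. Use age- and sex-matched littermates at 8 to 12 weeks, starting with about six per genotype and treatment, including vehicle controls. With ethical approval in place, pilot each treatment in a few wild types, especially the combination.

2. Take baseline blood several days beforehand. Keep the time of day constant, because counts vary severalfold.

3. Give AMD3100 at 5 mg/kg subcutaneously, since that dose can be lethal intravenously. Give low-endotoxin CXCL1 at about 1 µg per mouse in 100 µl saline by tail vein. For the combination, give CXCL1 45 minutes after AMD3100. Don't premix them or inject them back to back, because simultaneous dosing can rapidly kill even wild types. This may vary between labs and routes, so check your staggered schedule by watching the pilot mice continuously after CXCL1.

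4. Collect 20 µl of saphenous blood into EDTA from warm, awake mice. Sample at 1, 2 and 3 hours after AMD3100, or 15, 30 and 60 minutes after CXCL1, including in the combination. Keep total loss below 10% of blood volume, about 140 µl for a 20 g mouse, and stop if an animal becomes cold or subdued.

5. Stain for CD45, CD11b, Ly6G, CXCR2 and CXCR4, then lyse without washing and add counting beads. Count femoral neutrophils at the end, adding CD101 to confirm maturity.

Compare absolute increases, because a low baseline inflates fold changes. Rescue by AMD3100 favors excessive retention, particularly if it also restores a weak CXCL1 response. If CXCL1 adds nothing even after AMD3100, suspect defective CXCR2 signaling. Failure of everything suggests a general motility or adhesion problem, while normal responses should send you toward shortened survival or margination.

The pathways interact, so confirm with marrow neutrophil transwells toward CXCL12 and CXCL1. If both look normal, try G-CSF at 100 µg/kg subcutaneously, sampling at 2, 4 and 6 hours, to test the upstream response.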